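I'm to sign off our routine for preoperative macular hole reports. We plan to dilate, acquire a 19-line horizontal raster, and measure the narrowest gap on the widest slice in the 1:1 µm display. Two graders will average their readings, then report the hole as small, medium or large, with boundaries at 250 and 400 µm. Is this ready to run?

Every step is careful, yet none asks which way the thing being measured points. With an elongated target, a fixed line of measurement usually misses the long dimension. Averaging can't help when both observers inherit the same miss.

Our graders would share one raster, so I'd expect tidy agreement on values about 13% too low, with perhaps a fifth of holes assigned to the wrong group.

It isn't ready. Minimum linear diameter has to be the narrowest gap of the widest meridian, and about three in four of those lie off the horizontal. I'll substitute about 24 radial sections, manually centred, and have the graders find the widest before measuring its waist. When only a standard raster is available, the report will give the raw value and scan mode, and say that a hole within about 40 µm below a boundary probably belongs above it.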